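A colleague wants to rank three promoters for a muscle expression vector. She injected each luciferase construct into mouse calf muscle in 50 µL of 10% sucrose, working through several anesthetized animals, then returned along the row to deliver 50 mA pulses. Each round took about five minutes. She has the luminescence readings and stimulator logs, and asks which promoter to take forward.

Most people would average the luminescence and choose the brightest construct. That confounds promoter strength with how long each muscle waited. Sucrose lowers conductance, strengthening the field at constant current, but nearly half the drop disappears within a minute and all of it by five. Even a minute can cost about half the expression.

Before ranking anything, calculate each muscle's conductance from the logs as G = I/V. Measure uninjected muscle with the same electrodes and settings, and estimate the relative field as G_baseline/G. A ratio at or below one means no gain. Check whether any promoter consistently received stronger fields, but do not divide luminescence by this ratio, since expression need not be proportional to field.

The dependable remedy is to repeat the experiment one muscle at a time. Arm the stimulator with room for twice the baseline voltage, inject, and pulse immediately in the center of the bolus, recording the delay. Evidence for the recovery rate is limited, so check conductance and expression in separate muscles pulsed at zero, one and five minutes.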